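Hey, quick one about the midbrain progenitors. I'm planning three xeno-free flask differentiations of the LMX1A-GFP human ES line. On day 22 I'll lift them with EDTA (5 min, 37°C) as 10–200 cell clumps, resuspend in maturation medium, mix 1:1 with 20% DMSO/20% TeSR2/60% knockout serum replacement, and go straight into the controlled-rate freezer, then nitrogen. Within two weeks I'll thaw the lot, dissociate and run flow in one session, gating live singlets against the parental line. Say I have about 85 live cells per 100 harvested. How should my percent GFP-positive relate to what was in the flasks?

The percentage would shift if freezing killed GFP-positive and GFP-negative cells at different rates, but your recovery leaves little room for that. You've lost only 15 cells per 100 harvested. If a flask were 60% positive, you'd read 53% if every lost cell were positive and 71% if every one were negative. Those are the extremes, and losses from freezing and dissociation will normally fall on both populations. Even if positives died at twice the rate of negatives, you'd read about 57%.

A change of identity has no real opportunity either. Your mix gives a standard 10% DMSO with brief exposure, nothing differentiates in nitrogen, and GFP has a half-life of roughly a day, so cells run straight after thawing still report their day 22 state. Cells that have leaked GFP through damaged membranes drop out at your live gate.

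So your percent GFP-positive should closely match what was in each flask at harvest, probably within a few points. Go ahead as planned.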